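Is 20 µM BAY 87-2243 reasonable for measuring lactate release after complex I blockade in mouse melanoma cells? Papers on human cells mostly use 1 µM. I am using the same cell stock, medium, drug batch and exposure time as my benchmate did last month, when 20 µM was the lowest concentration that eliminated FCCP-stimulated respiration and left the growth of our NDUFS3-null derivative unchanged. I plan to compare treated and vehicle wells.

Yes, go ahead with 20 µM.

Dosing becomes a problem when a concentration is carried from one model into another. Sensitivity to this compound can differ by an order of magnitude or more, so a borrowed dose may leave much of complex I running. That situation calls for a fresh respiratory titration and a knockout control.

Your concentration was established in the very cells and conditions you will use. It removes maximal respiration, and it spares cells lacking the target. The lower figure in the human papers gives you no reason to reduce it or repeat your benchmate's work.

Run the ordinary comparison. Match DMSO across wells, remembering that 20 µM at 0.1% DMSO requires a fully dissolved 20 mM stock. Start with fresh medium, include cell-free blanks, and collect supernatants at your planned time. Read lactate within the range of the standard curve, subtract the blank, and normalize to time and average cell number over the interval, since treated cells may grow more slowly. Repeat with independent cultures.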